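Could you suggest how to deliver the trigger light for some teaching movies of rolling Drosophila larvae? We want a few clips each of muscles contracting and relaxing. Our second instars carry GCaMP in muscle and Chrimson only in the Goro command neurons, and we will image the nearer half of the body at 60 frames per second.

Speed is no obstacle, since your frame rate gives nearly a hundred images per rotation.

I did pause over your seeing only half the animal. If a trigger tells an animal which way to bend, a fixed camera can keep catching the same part of the movement. Larvae roll toward nociceptive input, so exciting nociceptors through the objective shows contraction about 80% of the time, probably because the nearer ones respond more strongly.

That requires a trigger acting on the nociceptors, however, and your Chrimson is downstream of them. Goro activation yields both contracting and relaxing views. Send the red light through the objective in the ordinary way, record complete rotations, and pick your clearest clips of each phase.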